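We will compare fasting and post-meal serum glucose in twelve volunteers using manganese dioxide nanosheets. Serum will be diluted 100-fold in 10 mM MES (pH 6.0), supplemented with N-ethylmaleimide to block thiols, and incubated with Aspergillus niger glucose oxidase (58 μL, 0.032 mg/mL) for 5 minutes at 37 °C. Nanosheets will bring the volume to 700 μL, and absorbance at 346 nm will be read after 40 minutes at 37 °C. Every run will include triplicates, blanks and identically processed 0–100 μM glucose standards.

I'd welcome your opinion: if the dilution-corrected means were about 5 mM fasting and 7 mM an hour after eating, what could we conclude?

N-ethylmaleimide is present while the enzyme works, so it is reasonable to ask whether it distorts the reading. To do so, it would have to affect samples and standards differently. Aspergillus glucose oxidase relies on FAD and active-site histidines, with no catalytic thiol to block. At pH 6.0 the reagent is strongly selective for thiols, reacts only slowly with peroxide and is not an effective reductant of manganese dioxide. Any small effect would also occur in the identically processed standards and be absorbed by the calibration. Its practical effect is to stop serum thiols from dissolving the nanosheets and mimicking glucose.

After 100-fold dilution, the two means correspond to about 50 and 70 μM, comfortably within the standard range. You could conclude that mean serum glucose rose by about 2 mM, or 40%, from roughly 90 to 126 mg/dL. These values are consistent with normal fasting glucose and an ordinary response one hour after eating. Report the mean of the twelve paired differences with its confidence interval.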